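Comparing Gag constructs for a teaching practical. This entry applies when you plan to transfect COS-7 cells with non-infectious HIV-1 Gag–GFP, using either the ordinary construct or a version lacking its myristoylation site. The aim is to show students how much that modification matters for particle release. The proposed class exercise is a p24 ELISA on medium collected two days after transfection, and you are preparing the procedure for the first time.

Compare the ELISA with pelleted Gag before building the class around it. The kit responds to soluble antigen as well as particles. In one engineered, protease-deficient THP-1 line, the myristoylation inhibitor PCLX-001 roughly triples supernatant p24 while particle release becomes undetectable. That finding does not tell us how a mutant behaves in COS-7 cells, so assume neither that p24 will rise nor that it will follow release.

1. Harvest both cultures at the same time and clear the media at 3,000 g for 10 minutes. This removes cells and debris that carry Gag.
2. Split each cleared sample and run ELISA on one part. Using the same harvest makes the two readouts directly comparable.
3. Spike an additional mutant sample with 4 ml of supernatant from the ordinary construct. This shows whether particles can be recovered from the mutant's medium.
4. Spin the remaining parts and the spiked sample through 20% sucrose at 35,000 rpm in an SW 55 Ti rotor for 1 hour at 4°C. This step matters most, because it separates particles from soluble protein. It requires an ultracentrifuge.
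5. Resuspend each pellet in 100 µl and blot 30 µl for Gag. Keep bands in the linear range, since saturation distorts ratios.
6. Inspect the ordinary-construct and spiked lanes first. If either is empty, fix recovery or detection and repeat. If only the mutant lane is empty, record it as below detection, because the blot has a limit.
7. Divide the mutant value by the ordinary-construct value for each readout. Compare the sizes of these ratios, because two readings can both fall and still disagree. A mismatch shows that ELISA is not tracking pelleted Gag, but does not reveal the reason.

If the readouts change in proportion, use ELISA for these constructs under these conditions and at this harvest time. If they change by different factors, teach the practical with pelleted Gag.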